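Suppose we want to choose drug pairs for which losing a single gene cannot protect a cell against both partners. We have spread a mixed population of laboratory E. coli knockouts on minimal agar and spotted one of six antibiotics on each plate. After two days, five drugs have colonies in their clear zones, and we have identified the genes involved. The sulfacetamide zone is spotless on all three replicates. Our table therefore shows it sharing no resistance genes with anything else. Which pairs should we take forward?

A ranking made today would favour sulfacetamide simply because its column is unfinished. Two days generally suffices for other drug classes, but sulfonamide-resistant mutants can stay partly inhibited inside the zone and need about a week to appear. Replicates read equally early all miss them. So mark that column inconclusive and keep the plates at 37 °C until day seven, alongside parent-only controls of the same age. Then sequence the colonies, call genes found at least twice, and retest them with a week's incubation. Only then compare gene lists and choose your pairs.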